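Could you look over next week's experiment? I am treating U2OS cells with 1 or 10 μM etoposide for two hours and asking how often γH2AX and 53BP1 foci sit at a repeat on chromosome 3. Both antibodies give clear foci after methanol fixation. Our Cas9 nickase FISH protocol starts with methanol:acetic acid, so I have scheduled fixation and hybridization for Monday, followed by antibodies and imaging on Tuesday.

Reverse your schedule. Acid before antibodies extracts histones, so expect to lose most γH2AX foci, and nearly all after mild damage, even if some 53BP1 remains visible. Completed staining withstands the same treatment.

On Monday, fix in prechilled 100% methanol for 5 minutes at −20°C, wash in PBS, block in 1% BSA and leave in primaries overnight at 4°C. On Tuesday, give the fluorescent secondaries one hour at room temperature. Only then apply fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C. Wash three times in PBS and run FISH at 37°C. Skip formaldehyde, since the stain survives without it and crosslinks probably obstruct Cas9.

Begin with about 50 cells per condition per replicate. Focus numbers should carry over, but contrast and measured overlap may decline, so choose thresholds on finished slides and compare only identically processed samples.

The supporting data are thin and labs disagree. Run methanol-only, acid-first and acid-last coverslips at each dose, confirm that acid-last counts match methanol-only counts, and count again after FISH.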